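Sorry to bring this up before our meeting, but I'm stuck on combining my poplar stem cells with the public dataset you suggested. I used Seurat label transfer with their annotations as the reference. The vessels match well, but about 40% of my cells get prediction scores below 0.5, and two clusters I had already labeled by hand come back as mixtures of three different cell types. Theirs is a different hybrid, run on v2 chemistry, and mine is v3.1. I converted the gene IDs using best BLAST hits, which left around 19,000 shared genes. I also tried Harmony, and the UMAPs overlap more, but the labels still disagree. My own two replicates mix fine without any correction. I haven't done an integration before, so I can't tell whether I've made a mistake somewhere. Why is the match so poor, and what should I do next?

Nothing here suggests you made a mistake. Most likely the reference lacks some of your cell states or labels them differently. Vessels have a distinctive program and transfer easily, whereas cambium, young fibers and parenchyma grade into each other and split the scores. Your replicates agreeing is reassuring, and Harmony cannot repair labels by improving overlap.

I would check these in order:

- Compare their sampling with yours, especially internode and bark removal, then plot your markers in their data alone. If your two clusters' markers are absent, they probably missed those cells. If the markers pick out a group spanning three labels, the annotations differ. Merge labels into broad classes and transfer again.
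- Check the gene conversion, since best BLAST hits confuse poplar's many duplicate pairs. Having 19,000 genes is plenty, but see how many of each problem cluster's top 50 markers survived. If many were lost or merged, use one-to-one orthologs or, better, remap both sets of reads to one genome.
- Plot prediction score against genes detected within each cluster. Low scores confined to sparse cells suggest a quality problem, while unusually high counts with conflicting markers call for scDblFinder. The lower sensitivity of v2 probably contributes too, so normalize both datasets alike and try CCA as the reduction in FindTransferAnchors, with 30 dimensions.
- If either sample was debarked, look for swapped ray and progenitor labels. Peeling removes most cambium, and rays can also express WOX4, PXY and PIN1. This may not apply to every dataset, so check any cluster labeled cambium for photosynthesis genes, which suggest rays. If in doubt, correlate it with transcriptomes of microdissected rays, vessels and fibers, since in situ signal near the cambium does not exclude rays.

The quickest clue is already in your results: look at which three labels share the scores. Neighboring stages suggest a boundary disagreement, and their summed score should be high. Unrelated types suggest a missing population or doublets. Seurat must distribute each score among the available labels, and 0.5 is only a convention.

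If the match stays poor, keep your hand labels wherever several markers and the AspWood profiles support them, and use the reference as supporting evidence. For our meeting, bring a UMAP colored by score, a table of your labels against theirs, and the marker dot plot, including a few photosynthesis genes. Remapping can wait until we have seen those.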